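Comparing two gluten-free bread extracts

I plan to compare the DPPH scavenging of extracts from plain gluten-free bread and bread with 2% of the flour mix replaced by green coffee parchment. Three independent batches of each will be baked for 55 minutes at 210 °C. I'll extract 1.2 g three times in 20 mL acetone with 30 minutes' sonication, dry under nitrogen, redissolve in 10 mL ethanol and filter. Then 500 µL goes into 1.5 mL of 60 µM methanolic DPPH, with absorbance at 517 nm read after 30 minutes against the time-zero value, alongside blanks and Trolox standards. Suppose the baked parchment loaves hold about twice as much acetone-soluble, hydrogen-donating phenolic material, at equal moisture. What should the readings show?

Your two extracts differ in more than phenolics, so I first wondered about colour. Parchment could add pigment that absorbs at 517 nm, and a solvent blank wouldn't cancel it. However, stable colour drops out of the absorbance change in each tube, and acetone extracts brown melanoidins poorly, so it should be small beside a starting DPPH absorbance of roughly 0.5. Time zero matters more: Trolox and fast phenolics react within seconds, so a late first reading loses different fractions of their signals. Your blanks cover this if you take the starting value from DPPH plus ethanol and subtract each extract's own colour.

The other consideration is headroom. Each tube holds 90 nmol of DPPH, which about 45 nmol of Trolox would exhaust, and receives extract from 60 mg of bread. The ceiling is therefore roughly 0.75 µmol Trolox equivalents per gram. Neat acetone recovers little from a starchy bread, so the plain loaf will probably fall below that, although the richer extract could approach it. Erasing the difference would require the plain extract to bleach nearly everything too, which would be obvious and fixed by dilution.

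You might also ask whether this represents protection in the whole bread. It doesn't measure bound phenolics, shelf life or effects after eating, but you are comparing extracts, and the extra material you specify is exactly what DPPH detects.

You should see a larger fall at 517 nm with the parchment extracts, giving higher percentage scavenging and more Trolox equivalents per gram. The increase should approach twofold if phenolics dominate and have similar reactivity in both breads, and be smaller if shared baking products contribute much. If scavenging exceeds roughly 70%, dilute both extracts equally before quoting a ratio.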